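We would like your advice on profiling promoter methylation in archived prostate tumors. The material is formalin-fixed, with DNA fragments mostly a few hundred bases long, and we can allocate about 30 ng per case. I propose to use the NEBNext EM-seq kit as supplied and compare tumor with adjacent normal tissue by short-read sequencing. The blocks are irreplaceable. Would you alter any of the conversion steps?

I would leave them as they are. I do change denaturation, to about 67% formamide at 80 °C, when someone needs multi-kilobase libraries from a little intact DNA, because it improves their yield. Your fragments are already only a few hundred bases long. Changing how you separate the strands cannot give them back their length, and short-read EM-seq is the right match for them.

Check each extract's size profile to decide whether it needs any further shearing, and add the kit's methylated and unmethylated controls. Proceed through end repair, ligation, TET2 oxidation and bead cleanup. Use the normal 20% formamide for 10 minutes at 85 °C, cool the tubes quickly, and continue with APOBEC and amplification. Put each tumor in the same batch as its normal partner, and review conversion, duplication and promoter coverage before comparing them.

If a case yields little, look into fixation damage, losses on the beads and enzyme activity. Start your first batch with the protocol you proposed.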